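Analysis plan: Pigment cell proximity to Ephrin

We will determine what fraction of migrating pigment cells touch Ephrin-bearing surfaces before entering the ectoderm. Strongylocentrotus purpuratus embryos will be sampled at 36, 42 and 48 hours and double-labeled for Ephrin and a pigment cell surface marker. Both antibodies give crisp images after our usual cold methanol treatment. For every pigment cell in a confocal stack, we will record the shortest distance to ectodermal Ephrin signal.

We will replace methanol with a 20-minute fixation in PEM-buffered formaldehyde. Ephrin signal resides mainly on cytonemes projecting as far as 15 µm below the ectoderm. Methanol and routine formaldehyde leave crisp cell-body staining but lose these processes, so pigment cells touching them would be misclassified as distant.

Drained live embryos will be immersed at room temperature in at least 20 volumes of freshly prepared fixative (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, 4% formaldehyde, pH 6.8), then washed gently in PBS. These amounts are starting values, and PEM's advantage has not been quantified. Before sampling begins, spare embryos must show long phalloidin-stained projections and an undamaged blastocoel. The pigment marker must also work in PEM; otherwise we will change the marker.

Stacks will cover the ectoderm in side view and no less than 15 µm beneath it. Distances will run to the nearest Ephrin-positive cell body or actin-containing thread, with ventral cytonemes defining background. Apparent contacts will be reported as opportunities for signaling, without inferring that it occurs.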